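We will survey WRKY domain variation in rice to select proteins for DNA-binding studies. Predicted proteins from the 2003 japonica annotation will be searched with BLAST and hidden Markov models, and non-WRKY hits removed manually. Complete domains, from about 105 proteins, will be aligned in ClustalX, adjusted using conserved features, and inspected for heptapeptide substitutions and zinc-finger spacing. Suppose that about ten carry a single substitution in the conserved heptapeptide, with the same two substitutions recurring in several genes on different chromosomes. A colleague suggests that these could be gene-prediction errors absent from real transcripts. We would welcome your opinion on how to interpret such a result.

I first ask what a gene predictor can actually get wrong. It chooses exon boundaries and reading frames, so it can omit an exon, fuse neighbours or truncate a domain, and a 2003 annotation will contain such mistakes. But it does not change bases. To create one substituted residue in an otherwise intact heptapeptide, it would need a false splice junction at the motif that happened to restore the remaining residues and the frame. The usual conserved WRKY intron lies downstream of the heptapeptide, so I would expect the motif to be read straight from one exon. Misprediction could more easily distort an odd zinc-finger spacing, but it is a poor explanation for these substitutions.

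Could the underlying sequence be wrong instead? Even at a rough, pessimistic error rate of one base in a thousand, the 2,500 or so bases encoding these motifs would contain only two or three errors, scattered among positions. I would need about ten, repeatedly producing the same two changes. Their presence on different chromosomes also argues against one faulty sequence being counted several times.

I also wonder whether some carriers are pseudogenes. An individual one might be, but decay should scatter substitutions and often damage the zinc finger. Recurring changes within complete domains fit inheritance through gene duplication, or tolerated substitutions, much better.

I would therefore interpret these as real variants, most likely the familiar WRKYGKK and WRKYGEK types, although recurrence need not mean independent origins. I would select representatives of each alongside close WRKYGQK relatives, and the routine sequencing of their cDNA clones will confirm each chosen transcript. Because the heptapeptide contacts DNA, altered W-box affinity or specificity is plausible, and that is what the binding experiments should test.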